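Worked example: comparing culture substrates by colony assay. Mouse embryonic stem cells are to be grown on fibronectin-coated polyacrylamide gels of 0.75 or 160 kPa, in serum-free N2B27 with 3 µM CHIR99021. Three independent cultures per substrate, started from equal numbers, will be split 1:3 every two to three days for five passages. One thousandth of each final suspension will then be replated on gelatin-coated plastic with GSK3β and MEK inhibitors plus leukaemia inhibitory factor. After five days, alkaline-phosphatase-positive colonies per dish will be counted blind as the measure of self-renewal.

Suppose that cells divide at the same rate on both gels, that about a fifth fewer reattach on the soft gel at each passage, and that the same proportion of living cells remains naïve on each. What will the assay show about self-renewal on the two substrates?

The final dishes receive a fixed fraction of each suspension, so their colony counts depend on how many cells each culture contains as well as on how many of those are naïve. With a fixed 1:3 split and equal division rates, cells lost at reattachment are never made up.

The loss compounds. Relative to the stiff gel, the soft gel keeps 0.8 as many cells at each passage, and after five it holds 0.8⁵, or roughly a third as many. One thousandth of that suspension also contains a third as many cells. The soft cultures will become sparser too, which could in principle alter differentiation through cell contact or secreted signals, but here the naïve proportion is stipulated to be equal, so density adds nothing by that route.

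Assuming that naïve cells from both gels replate equally well, the soft gel will give roughly a third as many alkaline-phosphatase-positive colonies, for example 100 against 300. This will look like poorer self-renewal on the soft substrate, although it comes entirely from attachment. Replication and blind counting will simply reproduce the gap.

To measure self-renewal, count viable cells in each final suspension, replate equal numbers at clonal density, and report positive colonies per cell plated. Reseeding equal numbers at each passage will also stop the density gap from growing, and cumulative yield can be reported separately. Measured per cell, the two substrates should come out about the same.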